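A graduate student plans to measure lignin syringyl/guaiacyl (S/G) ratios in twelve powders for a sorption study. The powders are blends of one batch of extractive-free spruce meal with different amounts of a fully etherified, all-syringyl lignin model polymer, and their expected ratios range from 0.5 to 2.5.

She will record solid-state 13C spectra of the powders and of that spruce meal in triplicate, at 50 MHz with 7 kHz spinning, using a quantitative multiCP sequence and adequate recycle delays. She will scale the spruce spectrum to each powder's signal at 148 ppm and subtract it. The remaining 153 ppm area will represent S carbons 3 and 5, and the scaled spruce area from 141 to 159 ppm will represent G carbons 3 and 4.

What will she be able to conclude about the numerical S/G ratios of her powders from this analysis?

The subtraction rests on two assumptions: that the signal at 148 ppm belongs to guaiacyl units, and that the guaiacyl spectrum in each powder has the same shape as the reference. We can test both against what the powders contain.

Syringyl carbons 3 and 5 resonate near 153 ppm when the oxygen on carbon 4 is etherified, but move to about 148 ppm when it is a free phenol. In a natural hardwood, those phenolic units would be counted as G, so too much spruce signal would be subtracted and S/G would come out low, although labs differ on whether the subtraction actually underestimates hardwood ratios. Her polymer is fully etherified, which removes that source of error. The tail of its 153 ppm peak could still reach 148 ppm, especially in the richest blends, but at ordinary linewidths this should cause only a modest bias.

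The shape of the guaiacyl signal depends on how the units are linked, so spruce can be an imperfect reference for another plant's lignin. Here, all the G comes from the very batch used as the reference, and blending does not change its bonds. Its own contribution at 153 ppm therefore subtracts in the right proportion. Extractives that might overlap have been removed, and spruce contains too few p-hydroxyphenyl units to matter much.

Next, consider whether equal areas mean equal numbers of carbons. The polymer and the wood may cross-polarize and relax at different rates, which would bias an ordinary CP spectrum. Quantitative multiCP with adequate delays deals with this. Spinning at 7 kHz with a carbon frequency of 50 MHz puts sidebands 140 ppm from their parent peaks, so the aromatic sidebands fall outside the integration window. They also take similarly small shares from the S and G signals.

Finally, each area represents two carbons per ring. The factors of two cancel, and the residual S area divided by the scaled G area gives the molar ratio directly.

She can therefore go ahead as planned and, with good confidence, report her results as quantitative molar S/G ratios for these twelve powders, with precision estimated from her triplicates.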